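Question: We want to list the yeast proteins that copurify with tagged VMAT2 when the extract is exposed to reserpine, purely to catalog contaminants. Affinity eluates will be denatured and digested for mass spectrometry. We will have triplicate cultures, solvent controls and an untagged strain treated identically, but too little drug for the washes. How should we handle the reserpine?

Best answer: Most people would worry about proteins sticking to the resin, but your untagged strain covers that.

You will be supplying a ligand early and then washing without it, which matters whenever the conclusion requires it to stay bound. Reserpine can be absent from VMAT2 after such handling, for unknown reasons. Experience differs between labs, so for a bound structure you would dose the purified protein, which needs no gradient, and check the pocket. Even a size shift could reflect a host complex and wouldn't prove occupancy or oligomerization.

Your question, however, is only what comes along after exposure. That list is correct whether the final site is full or empty, and a captured host complex simply belongs on it.

Add reserpine in the ordinary way, at 0.1 mM during lysis and 0.4 mM during solubilization. Wash and elute without it, digest, and search against the yeast proteome.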